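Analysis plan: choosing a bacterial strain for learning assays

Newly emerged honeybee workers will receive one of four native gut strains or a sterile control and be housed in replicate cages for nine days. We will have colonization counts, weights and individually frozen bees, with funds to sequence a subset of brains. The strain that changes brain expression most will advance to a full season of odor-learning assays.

Before selecting brains, we will classify every bee by clustering its cuticular hydrocarbon profile with those of hive nurses and foragers, confirming that forager-like bees average lower weights and smaller hypopharyngeal glands. These states emerge by day 8, even in darkness, and can involve roughly tenfold more genes than microbiota, so chance imbalance could pick our winner. We will balance states across groups and include state in the model. If strains alter state, we will select randomly instead. Because adjustment's benefit is untested, we will report rankings with and without it.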